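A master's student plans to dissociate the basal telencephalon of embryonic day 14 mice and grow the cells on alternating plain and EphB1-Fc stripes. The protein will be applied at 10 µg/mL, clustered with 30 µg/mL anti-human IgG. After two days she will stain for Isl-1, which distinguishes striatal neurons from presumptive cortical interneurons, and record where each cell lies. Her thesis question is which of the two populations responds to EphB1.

**What will her coating show, and does that answer her question?**

The Isl-1-negative interneurons will avoid the stripes, while the Isl-1-positive striatal neurons will spread evenly. That answers only half of it. A dose that repels one population can leave another looking indifferent, although striatal neurons do detect this coating: their phosphorylated Src is lower on the stripes than off them.

**What should she add?**

She needs a parallel coating of 50 µg/mL EphB1-Fc with 80 µg/mL antibody. On it, most striatal neurons lie on the stripes and interneurons still avoid them. Both reagents go up because their separate contributions are unknown. Each coating needs an Fc-only control matched in molarity and antibody. She should correct counts for stripe area and score the populations separately, since pooling can hide opposite responses.

**What may she then conclude?**

Accumulation alone cannot show stopping, which needs a separate motility test. If the controls shift too, she should suspect a coating artefact. If they stay even, she should report the striatal preference and adopt the higher coating for those cells.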